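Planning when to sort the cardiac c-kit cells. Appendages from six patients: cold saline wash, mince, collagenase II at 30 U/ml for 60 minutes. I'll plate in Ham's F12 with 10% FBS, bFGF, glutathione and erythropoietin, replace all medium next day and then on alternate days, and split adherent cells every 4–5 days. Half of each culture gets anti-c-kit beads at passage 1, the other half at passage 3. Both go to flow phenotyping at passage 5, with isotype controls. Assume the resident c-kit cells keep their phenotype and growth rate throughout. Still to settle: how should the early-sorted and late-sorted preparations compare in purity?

My flow readout will respond to antibody bound to c-kit, whichever cell carries it, so I first wonder about blood progenitors and tissue mast cells. Both would be captured by the beads and pass an isotype comparison. To matter, though, they would have to remain a sizeable fraction at passage 5. Blood progenitors are rare and mostly non-adherent, so washing and repeated complete medium changes should remove nearly all of them. Erythropoietin won't make them adherent. Mast cells may linger initially, but they divide poorly without added stem cell factor and should be diluted away. If these were the only c-kit cells present, I'd expect dwindling positives and a largely negative final culture. Adding CD45 to the panel would check this cheaply.

Next I wonder whether the early sort gives stray fibroblasts more time to take over, with four passages after selection instead of two. But any growth advantage also operates before the late sort, lowering the purity of its input. The beads multiply the ratio of positive to negative cells by an enrichment factor, and each passage multiplies it by a relative growth factor. If those factors stay about constant, their order makes no difference. Late sorting would win if the beads delivered the same purity whatever the input, or if fibroblasts grew faster after sorting, but I have no particular reason to assume either.

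Could leftover sorting antibody block staining in the later arm? Two passages of division and receptor turnover should leave very little, so I doubt it.

With phenotype and growth stable, I expect the two preparations to have about the same purity at passage 5, both enriched over unsorted cells. I'd compare the c-kit-positive, CD45-negative fraction within each patient using identical detachment and gates, and choose the sorting time on yield and convenience. Passage 3 offers more cells to sort, while passage 1 uses fewer beads.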